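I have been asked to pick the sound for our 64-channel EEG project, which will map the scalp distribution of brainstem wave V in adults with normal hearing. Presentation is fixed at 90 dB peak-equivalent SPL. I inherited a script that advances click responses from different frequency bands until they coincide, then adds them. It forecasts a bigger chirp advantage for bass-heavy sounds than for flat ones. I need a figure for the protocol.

This script assumes each band keeps its size. Yet loud chirps also weaken basal contributions, probably by making off-frequency and on-frequency excitation arrive separately. Extra bass worsens that without improving the apical percentage, so I expect flat to benefit more, even for wave V.

That expectation is provisional, so I need real chirp recordings. I'll pair each with an equal-energy, same-spectrum click, add matched highpass maskers in octaves from 0.5 to 8 kHz plus a quiet run, and subtract neighbours. Dividing aligned chirp area by click area, band by band, will expose losses as ratios below one.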